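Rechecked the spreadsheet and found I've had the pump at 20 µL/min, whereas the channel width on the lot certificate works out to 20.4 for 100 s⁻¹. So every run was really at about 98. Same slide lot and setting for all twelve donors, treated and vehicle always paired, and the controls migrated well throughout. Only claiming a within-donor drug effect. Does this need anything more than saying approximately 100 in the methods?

No, "approximately 100 s⁻¹" is fine. A 2% difference is probably smaller than the uncertainty from channel height, and because treated and vehicle samples shared the same setting and slide lot, it doesn't bias your within-donor comparison. There is nothing to repeat or reanalyse.

You could write, "Blood was perfused at 20 µL/min, corresponding to a calculated wall shear rate of approximately 100 s⁻¹," and give the channel dimensions so others can reproduce it. Keep the pump at 20 for any further donors.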